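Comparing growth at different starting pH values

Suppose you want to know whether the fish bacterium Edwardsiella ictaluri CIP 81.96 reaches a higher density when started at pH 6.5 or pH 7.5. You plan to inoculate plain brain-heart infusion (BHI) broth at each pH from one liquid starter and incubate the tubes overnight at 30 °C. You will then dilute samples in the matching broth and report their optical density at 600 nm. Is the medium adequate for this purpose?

It is, because this strain grows well in plain BHI broth. Its difficulty appears on plain BHI agar, where it forms uncountable patches, and where adding bovine liver catalase at 100 U/mL gives separate colonies. Here the cells pass from liquid to liquid and are measured by light scattering, so nothing depends on a colony forming.

Blank the spectrophotometer with the matching sterile broth, dilute each sample into the linear range, and multiply the reading by its dilution factor. Carry out the comparison in unsupplemented broth.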